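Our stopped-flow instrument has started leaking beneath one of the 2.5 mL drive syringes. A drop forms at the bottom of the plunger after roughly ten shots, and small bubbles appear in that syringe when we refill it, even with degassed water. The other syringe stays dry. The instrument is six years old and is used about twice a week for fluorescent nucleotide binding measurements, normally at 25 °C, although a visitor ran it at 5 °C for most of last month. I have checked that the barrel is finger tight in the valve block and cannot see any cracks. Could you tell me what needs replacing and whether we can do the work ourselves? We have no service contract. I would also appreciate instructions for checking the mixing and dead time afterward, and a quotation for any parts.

The plunger seal most likely needs replacing. Worn PTFE tips let liquid out during shots and air in during refilling, and cold running shrinks them. You can usually change the plunger or complete syringe yourselves.

1. Flush with water, release the drive pressure and set the valve to load.
2. Remove the syringe following your manual. Replace it entirely if the bore is scratched or the plunger is matched to its barrel.
3. Wet the new tip, insert it straight and refit finger tight.
4. Purge the air and fire twenty water shots. If it still leaks, check for liquid running down from the valve connection.

Then check performance at 25 °C.

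1. Mix a fluorescent dye against buffer, then swap syringes. Traces should be flat and matching.
2. Mix about 10 µM N-acetyltryptophanamide with several concentrations of fresh N-bromosuccinimide, roughly 0.1 to 1 mM. Excite at 280 nm and collect above 320 nm.
3. Extrapolate the exponential fits back to the unreacted signal, measured against buffer. The interval from there to the first valid data is the dead time, typically 1 to 2 ms.

I can't issue a quotation, but the manufacturer can from your model, serial number and syringe size. Ask for both seals and complete syringes to be priced, and order two, since the other has had the same wear.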